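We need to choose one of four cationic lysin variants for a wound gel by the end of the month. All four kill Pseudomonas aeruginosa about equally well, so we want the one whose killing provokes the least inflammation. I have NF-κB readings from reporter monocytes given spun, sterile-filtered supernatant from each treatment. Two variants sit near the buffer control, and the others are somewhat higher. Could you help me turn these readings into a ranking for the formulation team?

Repeat the measurement on unfiltered material before ranking anything. Filtration can remove the entire response to lysin-killed bacteria, possibly because the enzyme gathers endotoxin, cell wall and DNA into aggregates. Your apparent winners might simply make the most easily trapped debris, and a wound would be exposed to all of it. This has little evidence behind it across enzymes, and the mechanism is unconfirmed, so check every variant.

First, find a dose and time at which all four leave no colonies, starting from equal amounts of washed bacteria in endotoxin-free buffer.

Next, make three fractions per variant: whole lysate, unfiltered supernatant and a matched 0.22 µm filtrate. Keep the spin identical and record it. You could begin with 6,000 × g for five minutes, although that setting is unvalidated and may itself remove aggregates.

Let plates establish sterility. Spread 100 µL per fraction, neutralizing the remaining enzyme, and require zero colonies after at least a night at 37°C. This detects about 10 CFU/mL. Growth calls for a stronger treatment or a smaller inoculum.

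Then resuspend each fraction and assay a dilution series in triplicate, adding 20 µL to 180 µL holding about 50,000 monocytes. Allow 20 hours with antibiotics active against the strain. Include buffer, each variant alone, untreated culture filtrate and known agonists. To look for masking, add colony-free sonicate with and without each variant. Measure viability so that a toxic candidate cannot win by silencing the cells.

Finally, express the signals as fold over vehicle. Where responses are linear and the unfiltered one clearly exceeds baseline, calculate each variant's filtration loss as (unfiltered fold − filtered fold) / (unfiltered fold − 1), and do the equivalent for the spin. Rank all four on the same fraction at matched, nontoxic dilutions, using whole lysate if spinning costs any of them activity. Your existing readings are usable only if neither step causes a loss.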